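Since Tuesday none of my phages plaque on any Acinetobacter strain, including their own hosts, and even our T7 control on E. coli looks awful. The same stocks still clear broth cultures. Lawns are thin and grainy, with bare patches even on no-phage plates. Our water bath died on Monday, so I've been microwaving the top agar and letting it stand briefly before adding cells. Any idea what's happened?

Your top agar is almost certainly too hot and is killing the cells, leaving lawns too sparse to show plaques. Broth clearing says the phages are fine.

- Melt it completely, since lumps also make lawns grainy, then hold 3 to 4 ml aliquots at 48 to 50 °C in a heat block for 20 minutes. Check a dummy tube with a thermometer.
- Start a fresh bottle, because repeated microwaving concentrates the agar and shrinks plaques.
- Add cells last and pour immediately onto prewarmed plates.

To confirm, plate T7 using your current method and properly cooled agar side by side. You should see plaques within three to four hours at 37 °C. If both lawns are still poor, try fresh plates and cultures. Until the bath is replaced, a 50 °C oven will hold whole bottles.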